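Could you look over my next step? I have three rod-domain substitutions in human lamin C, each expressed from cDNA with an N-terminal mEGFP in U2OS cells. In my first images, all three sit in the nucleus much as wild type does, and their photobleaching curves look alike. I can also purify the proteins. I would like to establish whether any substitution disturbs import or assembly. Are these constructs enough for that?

Images and recovery curves reflect where a lamin is delivered and what holds it there. Incorporation into the lamina makes it slow to exchange. In lamins ending in a CaaX motif, a farnesyl membrane anchor can also produce a rim and slow recovery despite poor assembly, which is why those proteins need testing with and without farnesylation. You are using lamin C, which has no CaaX motif and is never farnesylated. Your constructs are enough, and the ordinary comparison applies.

1. Express wild type and the three mutants side by side, choosing cells of similar brightness. Include free mEGFP as a reference for rapid movement.
2. Count about 200 cells per construct at 24 hours and again at 48, since nuclear accumulation takes time. Call a cell nuclear or cytoplasmic if that compartment holds at least 75% of the signal, and mixed otherwise.
3. Bleach the rim, the nucleoplasm and any cytoplasmic pool separately, comparing each with the same location in wild type.
4. Calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach). Where recovery is measurable, estimate the diffusion coefficient as w²/(4t), with w the radius of a circular bleach and t the recovery half-time.
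5. Hold each purified protein at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare the soluble fraction with those of wild type and a known nonpolymerizing mutant. Remember that aggregates pellet as well as filaments.

Greater mobility together with greater solubility would point to weaker assembly. Cytoplasmic accumulation could mean poor import or poor retention. If the mutants match wild type throughout, report that you detected no effect on localization, mobility or sedimentation, with the usual qualification that the cells' own lamins may support a mildly defective protein.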